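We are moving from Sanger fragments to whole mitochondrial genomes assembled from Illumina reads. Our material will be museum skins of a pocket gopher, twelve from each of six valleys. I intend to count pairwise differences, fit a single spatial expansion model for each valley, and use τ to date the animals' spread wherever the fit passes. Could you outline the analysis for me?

Pairwise differences accumulate after maternal lines split, so splits clustered at two periods can leave two nonzero peaks. Your model allows one. In strongly structured grey mouse lemurs it passes anyway, with τ following each site's dominant peak and dates differing severalfold. That is known for one locus, so inspect your genomes directly. Overlay data and fit by valley and pooled. Should the pooled fit omit a peak also present within valleys, report both peaks and which one each τ tracks. Then simulate successive expansions, purely as a plausibility check, before interpreting τ.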